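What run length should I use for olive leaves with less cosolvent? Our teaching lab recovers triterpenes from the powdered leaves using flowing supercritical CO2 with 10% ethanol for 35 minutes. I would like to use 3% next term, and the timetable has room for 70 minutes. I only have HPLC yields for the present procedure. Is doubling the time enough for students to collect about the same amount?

That depends on where the 3% curve levels off, which your present yields cannot reveal. Reducing cosolvent can lower the attainable yield, although sometimes extraction just continues longer and nearly catches up. Findings differ, so try your leaves first. Take timed fractions for at least 70 minutes with each mixture, plot cumulative milligrams per gram without rescaling the endpoints, and estimate two plateaus. If the 3% curve has flattened by 35 minutes, expect only about a tenth more from doubling. If it is still climbing, use its late fractions to measure the gain.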